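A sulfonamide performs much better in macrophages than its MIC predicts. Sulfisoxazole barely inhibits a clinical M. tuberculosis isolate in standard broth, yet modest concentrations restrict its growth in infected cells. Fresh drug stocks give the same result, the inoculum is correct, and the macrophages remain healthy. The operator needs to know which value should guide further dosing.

Suspect a MetH defect like that of CDC1551. Host-derived B12, missing from standard broth, probably represses the reserve enzyme MetE, blocking folate recycling and sensitizing the isolate.

Check whether metH is truncated. Repeat the MIC beside a MetH-intact control, using unsupplemented medium, 1 µM B12, and B12 with 1 mM methionine. Disregard any condition whose drug-free wells fail to grow. A steep, isolate-specific decrease that methionine does not abolish supports this diagnosis. Titrate B12 until the MIC holds steady, and use that value to guide dosing for this isolate only.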